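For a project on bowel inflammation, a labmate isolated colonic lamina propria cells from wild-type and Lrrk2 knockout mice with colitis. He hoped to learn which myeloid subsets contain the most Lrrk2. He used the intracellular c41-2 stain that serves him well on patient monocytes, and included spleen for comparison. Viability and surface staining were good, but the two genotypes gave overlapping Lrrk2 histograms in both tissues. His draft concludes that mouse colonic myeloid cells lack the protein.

The overlap does not establish absence. A stain suited to patient cells can miss mouse Lrrk2 because there is less to find: in culture, mouse macrophages have around 20 percent of the human amount. Another antibody would face the same shortage.

He should repeat the measurement in JAX 012466 mice, which carry a BAC transgene expressing normal mouse Lrrk2 under its native promoter. This raises macrophage levels to about the human range. Knockouts belong in every run, and a few nontransgenic littermates will test endogenous detection.

Before inducing more colitis, he should titrate the antibody on fixed, permeabilized splenocytes, gating live CD45-positive, CD11b-positive cells. A shift above knockout in transgenics alone places native protein below his detection limit. No shift even in transgenics calls for troubleshooting the stain.

Support for this approach is slim and comes from other tissues, so he should next confirm separation in colon. He can then rank subsets by transgenic median minus matching knockout median, stating that overexpression may change their behavior. Claims about native abundance need immunoblots of sorted cells.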